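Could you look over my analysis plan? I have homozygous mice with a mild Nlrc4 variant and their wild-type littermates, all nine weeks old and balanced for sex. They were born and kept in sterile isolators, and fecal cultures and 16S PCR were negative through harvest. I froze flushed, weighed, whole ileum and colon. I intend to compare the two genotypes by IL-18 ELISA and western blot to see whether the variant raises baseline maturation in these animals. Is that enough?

Yes, your two-group comparison suits the question. Such comparisons can mislead when mice carry normal gut flora, which induce enough IL-18 in both genotypes to obscure a modest mutation. Your animals were raised in isolators and tested free of microbes through harvest, so that source of background is absent.

Homogenize the tissues with protease inhibitors and run both genotypes together, spreading them across any plates you use. Normalize IL-18 to tissue weight or total protein. Wild-type values may be very low, so decide beforehand how you will handle readings below the quantification limit.

For each segment, report the mutant-minus-wild-type difference with a confidence interval, treating the mouse as the unit and accounting for sex and litter. Load one animal per lane, with a positive control for cleaved IL-18. Claim increased maturation only if the 18 kDa band is stronger, as extra 24 kDa precursor can also raise an ELISA reading.

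If the genotypes match and the interval is narrow, report that the variant has no appreciable baseline effect under these conditions. You can start with the samples you have.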